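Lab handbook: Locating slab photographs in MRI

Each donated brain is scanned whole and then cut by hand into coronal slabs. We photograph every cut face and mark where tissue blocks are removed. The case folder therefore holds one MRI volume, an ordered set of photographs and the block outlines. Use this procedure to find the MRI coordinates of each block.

Register every photograph twice, once per hemisphere, and blend the results. During cutting, the fissure opens or closes and the hemispheres apparently slide front to back, creating a depth step that one smooth surface cannot follow.

1. Make separate left and right 3D MRI masks, so each side finds its own depth.
2. Downsample the grayscale photograph to MRI resolution. Minimize summed distances between modality independent neighborhood descriptors (MIND), which tolerate differing contrast.
3. For each mask, search rigid poses over about 20 mm and 30°, then fit a 3D affine transformation to establish overall position.
4. Fit in-plane displacements at about 32 control points with Gaussian interpolation. Then optimize all three components together, so depth changes replace false stretching. Allow at least 7 mm through-plane, because 3 mm can fall short.
5. Blend as T = wT_left + (1 − w)T_right, lowering w smoothly from one to zero across the midline, so callosal blocks have no seam.
6. Check gray-white overlays, folding and independent landmarks, because support for blending is only visual.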